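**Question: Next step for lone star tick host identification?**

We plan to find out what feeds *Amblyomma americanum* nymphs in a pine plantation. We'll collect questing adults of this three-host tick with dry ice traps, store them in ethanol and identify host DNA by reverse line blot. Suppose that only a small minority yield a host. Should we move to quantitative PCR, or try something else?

**Best answer**

Before changing assays, notice that you're reading the latest event from a residue of unknown age. Whatever resists breakdown goes on reporting things that are over. In fungi, for instance, a fluorescent tag can keep nuclei bright while the protein that it was attached to is being destroyed.

Your residue is host DNA, and each adult has had two meals. If the first lingers, animals that feed larvae will look more important to nymphs than they are. Better sensitivity wouldn't date the DNA.

In laboratory-fed *Ixodes ricinus*, larval host DNA can last through two molts and turn up about as often as nymphal host DNA, sometimes alone. Other labs' results are mixed, and for your species this is only a suspicion. Check by feeding larvae and nymphs on different blood, then testing the adults at several ages for the first source.

Meanwhile, run each extract in triplicate, keep both hosts in mixed adults if blanks are clean and cross-hybridization is excluded, and leave the stage unassigned even for single detections. Put your next effort into collecting nymphs directly from animals.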